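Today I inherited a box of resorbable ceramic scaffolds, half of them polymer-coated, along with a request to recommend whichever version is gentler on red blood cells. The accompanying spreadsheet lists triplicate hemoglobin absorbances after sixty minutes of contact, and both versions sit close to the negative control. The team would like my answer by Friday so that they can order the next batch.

I cannot call this a draw yet. Resorbable ceramics continue altering their surroundings, and substantial differences in lysis may emerge only later. I will run fresh triplicates at identical loading, stopping some at 1 hour and others at 24. Since cells deteriorate and particles accumulate, each time gets its own saline negative, water-lysed positive and scaffold-only blanks. After blank subtraction, I will calculate 100 × (sample − negative)/(positive − negative). The team gets both percentages, and my recommendation will follow the later one, although tubes probably overstate damage in the body.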